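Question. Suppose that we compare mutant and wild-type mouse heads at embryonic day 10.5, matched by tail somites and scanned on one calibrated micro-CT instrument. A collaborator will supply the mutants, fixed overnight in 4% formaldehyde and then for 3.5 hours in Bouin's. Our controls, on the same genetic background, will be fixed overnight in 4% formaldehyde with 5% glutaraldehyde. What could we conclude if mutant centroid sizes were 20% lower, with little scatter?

Model answer. Each group's living size is being inferred through a different chemical treatment. Such treatments reshape delicate tissue while setting it, and do so reproducibly, so low scatter offers no reassurance. In sea urchin embryos, routine fixation strips away thin cell projections, making a protein that they carry seem confined to cell bodies.

Here the mutants receive the treatment more likely to contract them, which could counterfeit a growth defect. Bouin's can leave just 73.5% of linear size, a greater loss than the familiar 10–20%. Glutaraldehyde mixtures leave about 92–98%, with this one near 92% after scanning. Since 0.735/0.92 is about 0.80, identical heads could produce the whole difference.

For first estimates, divide mutant values by 0.735 and controls by 0.92. Not every laboratory finds these losses, so split a litter between the protocols and photograph each embryo fresh, fixed and scanned. Compare shapes too, because retaining size does not rule out distortion in air.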